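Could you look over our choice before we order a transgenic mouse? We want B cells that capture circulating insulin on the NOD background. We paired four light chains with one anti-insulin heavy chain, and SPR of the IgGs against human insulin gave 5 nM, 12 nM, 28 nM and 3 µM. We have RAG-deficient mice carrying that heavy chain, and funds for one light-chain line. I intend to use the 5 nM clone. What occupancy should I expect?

Hold the order until you have measured occupancy on B cells. Soluble affinities this close can misrank membrane receptors, so concentration/(concentration + KD) could mislead you badly. The evidence is limited and the effect unexplained, but checking costs less than a mouse line.

Transduce each light chain, plus a nonbinding control, into IL-7-cultured marrow from your mice. Use a Fab stain to gate on matched surface IgM. Titrate singly biotinylated insulin from 0.1 nM to 10 µM, remembering that it self-associates at micromolar levels, and include mouse insulin. Repeat with unlabeled insulin and a noncompeting antibody, keeping washes short and identical. Subtract background and normalize to saturation. Then follow the loss of labeled insulin in excess competitor, fit an exponential, and calculate the half-life as 0.693/koff.

Choose the receptor best occupied at physiological mouse insulin levels, with half-life as corroboration, even if SPR disagrees.

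Confirm calcium flux by crosslinking low-nanomolar biotin-insulin with avidin, using anti-IgM as the positive control. Finally, transfer cells into NOD hosts and, a week later, stain spleen and pancreatic nodes for bound endogenous insulin.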